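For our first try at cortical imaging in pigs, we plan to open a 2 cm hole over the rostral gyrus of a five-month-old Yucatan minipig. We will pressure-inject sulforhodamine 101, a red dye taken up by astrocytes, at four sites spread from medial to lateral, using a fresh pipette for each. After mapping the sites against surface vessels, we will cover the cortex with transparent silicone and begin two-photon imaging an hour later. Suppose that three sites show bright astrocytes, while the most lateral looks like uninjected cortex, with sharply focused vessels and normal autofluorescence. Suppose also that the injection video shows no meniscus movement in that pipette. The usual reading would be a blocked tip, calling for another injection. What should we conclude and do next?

A dark site could mean that dye never arrived, that it arrived and was not retained, or that you cannot see it. Your observations separate these fairly well.

An optical problem deserves consideration because the edge of a 2 cm window over curved cortex can tilt away from the objective or lie beneath blood, fluid or thicker silicone. However, anything that erased bright astrocytes should also blur the vessels or dim the autofluorescence, and both are normal. Looking in the wrong place is unlikely too, since you mapped the sites against vessels and the dye usually spreads over hundreds of micrometres.

Could the lateral astrocytes simply take up less dye? I know that sulforhodamine labelling varies between brain regions in rodents, and free dye can clear substantially within an hour, so poor uptake could leave little to see. But three sites in the same gyrus labelled well with the same dye over a similar interval, and poor uptake would not stop a meniscus from moving. Reflux along the track or delivery into a sulcus fails the same test, because either still empties the pipette.

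That leaves the question of whether the video would have shown a successful injection. In a typical capillary with a bore near 0.6 mm, each millimetre holds about 280 nL, so a few hundred nanolitres should produce obvious movement. A few nanolitres could be missed, but that would still be far short of a normal loading dose. Tissue pressure of around ten millimetres of mercury is also much too small to oppose ordinary injection pressures. As each site had a fresh pipette, a single plugged tip fits naturally with three successes. A leaking holder seal would look the same and has much the same remedy.

I am quite confident that this was failed delivery, most likely a blocked tip, and it says nothing about lateral astrocytes. Lift the silicone, reinject that site with a fresh pipette that you have just seen expel dye, and image it after the same one-hour wait.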